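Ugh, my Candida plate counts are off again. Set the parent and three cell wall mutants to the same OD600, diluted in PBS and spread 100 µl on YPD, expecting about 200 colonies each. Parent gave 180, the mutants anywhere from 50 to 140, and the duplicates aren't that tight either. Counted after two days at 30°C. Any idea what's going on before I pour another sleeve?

My best bet is clumping. Cell wall mutants often fail to separate or stick together, and a cluster gives just one colony. That would explain both the low counts and the loose duplicates, while your parent's 180 suggests the plates and dilutions are fine. Next likeliest is that the mutants have larger cells, so the same OD contains fewer of them. They could also include more dead cells, or be lysing during handling.

Before pouring anything, put each suspension on a haemocytometer with methylene blue. Clusters point to clumping, fewer but bigger cells point to the OD calibration, and lots of blue cells point to death. Count both total cells and separate particles, treating each cluster as one particle. If the colonies match the live particle count, the plating is working. Also give the existing plates another day or two if you still have them, as slow mutants may produce late colonies.

For clumps, vortex for 30 seconds and try 30 to 60 seconds in a sonicating bath, treating all strains alike and checking that the blue fraction doesn't rise. Adding 0.01 to 0.05% Tween 20 to the PBS can help with stickiness, if the mutants tolerate it. Vortex immediately before every transfer, since clusters settle quickly. For large cells, set the inoculum by haemocytometer count or make an OD conversion for each strain. For poor viability, use fresh log phase cultures, plate promptly, and compare with 1 M sorbitol in both diluent and agar.

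Plate in triplicate next time, bearing in mind that chance alone gives a standard deviation of about 10 on a count of 100, so duplicates of 90 and 110 are fine. If chains survive sonication, CFU from that suspension will underestimate cell number. In that case, normalise by microscopic count or dry weight, and express any survival result against each strain's own untreated control.

If one mutant is a C. albicans cht3 null, you may be able to prevent its chains, which depend on growth conditions. Grow all strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours and harvest straight into PBS. Check separation under the microscope, as other mutants may not respond.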